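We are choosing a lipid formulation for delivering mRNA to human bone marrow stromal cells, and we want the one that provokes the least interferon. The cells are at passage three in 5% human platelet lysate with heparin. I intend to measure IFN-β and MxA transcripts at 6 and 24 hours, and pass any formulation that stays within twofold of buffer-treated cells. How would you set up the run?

Fold change depends on baseline: adding signal S to baseline B gives 1 + S/B. Platelet lysate can raise interferon signalling, so an inflammatory formulation might pass your cutoff. The evidence comes from one glioblastoma line, so test your stromal cells. Grow some in 10% fetal bovine serum (FBS) for two or three passages initially. Compare untreated lysate, FBS, and FBS-plus-heparin cultures, calculating every 2^(−ΔΔCt) against FBS. If lysate raises the baseline, rank formulations in FBS once its baseline is low and stable and poly(I:C) transfection induces IFN-β. Diluting lysate may not suffice. Equally low baselines and similar responses justify keeping it.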